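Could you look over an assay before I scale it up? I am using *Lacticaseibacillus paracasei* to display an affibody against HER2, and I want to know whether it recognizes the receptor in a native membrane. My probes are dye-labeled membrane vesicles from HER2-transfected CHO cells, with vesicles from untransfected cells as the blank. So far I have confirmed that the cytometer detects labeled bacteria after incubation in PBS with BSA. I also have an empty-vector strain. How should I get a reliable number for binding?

Test your blank before you subtract it. Vesicles without HER2 are still covered in CHO glycoproteins, and lactobacilli can have lectins that bind their sugars. Albumin will not occupy those sites. If the blank adheres more than the HER2 vesicles do, subtraction will make a good affibody look weak.

1. Prepare PBS with 2% BSA, and supplement half with 50 mM methyl-α-D-mannopyranoside as a lectin competitor.
2. Equalize the vesicle stocks by particle count.
3. Incubate each stock with each strain in each buffer, making eight tubes, then wash and read them identically.
4. Look for the blank to become low on both strains while the HER2 signal on affibody cells stays put. If that happens, adopt the sugar for all samples and controls.
5. Calculate binding as affibody strain minus empty-vector strain with HER2 vesicles, and show all four readings.

I am borrowing this from enveloped-particle assays with *L. rhamnosus*, where the lectin explanation is itself only an inference. If your blank stays high, vary the concentration, and consider that your strain may need another sugar.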